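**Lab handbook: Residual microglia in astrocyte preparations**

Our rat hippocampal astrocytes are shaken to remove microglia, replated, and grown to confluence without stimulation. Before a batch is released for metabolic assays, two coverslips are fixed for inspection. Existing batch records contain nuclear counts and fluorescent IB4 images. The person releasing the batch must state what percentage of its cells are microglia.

1. Stain for Iba1 or CD11b, because both reveal round and ramified microglia. IB4 can lose ramified cells against astrocytes, making a contaminated batch look clean.
2. Photograph ten or more random fields without viewing the lectin, so bright cells cannot steer sampling.
3. Divide nuclei in antibody-positive bodies by all nuclei and multiply by 100. This includes every shape.
4. Compare both labels on the same coverslip before trusting older records. The evidence for missed cells is qualitative and from cortical cultures, so our shortfall is unknown.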